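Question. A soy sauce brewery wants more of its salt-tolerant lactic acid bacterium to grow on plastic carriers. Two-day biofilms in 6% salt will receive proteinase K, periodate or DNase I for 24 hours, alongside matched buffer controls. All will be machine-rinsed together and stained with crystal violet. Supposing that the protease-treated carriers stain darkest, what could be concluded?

Model answer. Uneven rinsing is an unlikely explanation, since one machine handles everything together. However, the treatment alters the very material that takes up the stain. Colour reflects both how much material remains and how much dye each portion binds, so it can deepen with nothing gained. Here, digested cell surfaces might bind more violet, and the brewery could pay for an enzyme that adds no cells.

Extra growth is therefore unproven. Protease, like periodate, can darken an established biofilm of this kind, possibly by loosening cells that stay attached. The scaffold may be extracellular DNA even at two days, and DNase can lower staining despite the salt.

Subtract cell-free blanks, divide each treatment by its control, and count attached cells on duplicate carriers. More stain with equal or fewer cells points to altered dye binding, while more cells points to growth or better retention. A DNase ratio below one would support DNA as something the brewery should preserve.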